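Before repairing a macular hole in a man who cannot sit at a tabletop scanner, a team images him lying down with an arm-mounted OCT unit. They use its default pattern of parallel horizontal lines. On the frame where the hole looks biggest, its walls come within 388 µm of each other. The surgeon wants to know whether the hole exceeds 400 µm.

**1. Does this reading settle the matter?**

No. A hole is sized at its waist along its longest axis, which usually lies off horizontal. Horizontal lines on any scanner tend to underestimate it, often by tens of microns, so this hole may well be large.

**2. Would extra lines help?**

They would locate the center better while still cutting in the same direction.

**3. How can the team find out?**

Take about 24 radial cuts through the hole's center, select the cut where it is widest, and compare the narrowest gap there, unadjusted, with 400 µm.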